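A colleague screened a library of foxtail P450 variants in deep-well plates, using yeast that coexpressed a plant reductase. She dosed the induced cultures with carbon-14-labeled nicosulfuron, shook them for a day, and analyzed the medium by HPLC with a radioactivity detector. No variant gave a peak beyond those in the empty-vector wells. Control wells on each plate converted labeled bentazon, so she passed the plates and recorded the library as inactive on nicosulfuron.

The conclusion is premature. Whatever the detector, intact yeast can yield no detectable nicosulfuron product while carrying an enzyme that hydroxylates it, probably because little herbicide enters. Bentazon wells cannot expose that failure.

She should prepare microsomes and retest with 200 µM nicosulfuron and 1 mM NADPH, including empty-vector and cofactor-free controls. A run should pass only when a known nicosulfuron oxidizer, such as maize CYP81A9, forms product from it.

She should also keep the culture plates in use. For herbicides unvalidated in microsomes, such as pinoxaden, membrane negatives need 24-hour feeding beside empty-vector cells.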